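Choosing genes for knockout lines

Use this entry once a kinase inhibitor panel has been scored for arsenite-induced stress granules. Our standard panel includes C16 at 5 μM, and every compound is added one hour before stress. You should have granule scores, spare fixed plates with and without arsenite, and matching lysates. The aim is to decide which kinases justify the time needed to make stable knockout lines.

1. Hold off ranking genes by granule loss. Our C16 treatment can almost erase granules with eIF2α phosphorylation intact, although arsenite signals mainly through HRI and C16 targets PKR. Pathway assignments cannot predict these hits.
2. Stain HuR for every hit, with and without stress, and calculate mean nuclear ÷ mean cytoplasmic intensity per cell. Flag ratios below vehicle. This check matters most because C16, like actinomycin D, brings HuR and TIA-1 into the cytoplasm as it suppresses granules.
3. Rescore using endogenous YB-1, because HuR and TIA-1 backgrounds shift. Use total granule area × (mean granule intensity − surrounding cytoplasmic intensity).
4. Blot for phosphorylated eIF2α. An undiminished band places the block downstream or in parallel.
5. Retest flagged compounds across doses and pretreatment times, plotting granule signal against the HuR ratio. Prioritize kinases whose inhibition removes granules without moving HuR.
6. Try transient depletion before committing to or discarding a flagged gene. The relocation link is correlative and rests on one cell line, so a flag cannot rule out the target.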